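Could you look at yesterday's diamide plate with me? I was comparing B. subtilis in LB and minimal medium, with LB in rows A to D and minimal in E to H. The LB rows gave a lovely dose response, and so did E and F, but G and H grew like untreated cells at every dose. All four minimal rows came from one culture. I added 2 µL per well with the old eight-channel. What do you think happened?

Most likely the two channels serving G and H delivered little or no diamide. E and F had the same culture and medium and responded properly, which argues strongly against biology. Assuming you dosed column by column, the same two channels would have missed every dose. Older multichannels often seal poorly at one end, and at 2 µL a slight tilt can also leave the end tips above the liquid.

To check, pipette 2 µL of food dye into your usual well volume of water across a few columns, using the same tips and technique, then mix and read the absorbance. If G and H are low, reseat the tips and repeat with the pipette turned around. A fault that moves to A and B points to those channels, which need servicing. One that stays in G and H suggests your angle. If everything is even, suspect loose tips on the day or underfilled source wells.

For the repeat, make 10× diamide dilutions in each medium and add 20 µL to 180 µL of culture with a pipette you've checked, as that volume is easy to see in the tips. You can keep A to F from yesterday, recording G and H as a suspected dosing failure and treating E and F as technical duplicates.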